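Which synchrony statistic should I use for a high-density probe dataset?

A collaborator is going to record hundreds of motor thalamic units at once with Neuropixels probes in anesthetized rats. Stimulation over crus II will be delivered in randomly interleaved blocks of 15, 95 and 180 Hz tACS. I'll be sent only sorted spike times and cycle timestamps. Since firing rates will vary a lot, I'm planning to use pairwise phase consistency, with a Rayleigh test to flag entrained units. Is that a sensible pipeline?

Best answer: It will miss or underrate some strongly entrained units, especially in the 95 Hz blocks. Near that frequency, most responsive thalamic cells in this preparation spike at two phases roughly 180° apart. Pairwise phase consistency counts same-phase pairs as positive and opposite-phase pairs as negative, so balanced peaks give about zero. The Rayleigh test depends on the mean phase vector, which collapses too. A denser probe and interleaved blocks don't alter that arithmetic.

Pool each unit's blocks by frequency, convert its N spikes to phases θ, and save a histogram. Then calculate two phase-locking values at all three frequencies:

PLV1 = abs(mean(exp(1j*θ)))

PLV2 = abs(mean(exp(2j*θ)))

Multiplying by two folds opposite peaks onto each other, while PLV1 serves the single-peaked responses that prevail at 15 and 180 Hz. A practical criterion is max(PLV1, PLV2) > 4.2/√N, which also adjusts for your unequal spike counts. Call a passing unit bimodal only if PLV2 is the greater.

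Spike times alone can't exclude stimulus artifact or spike loss as the source of two peaks, so label those units as unchecked for artifact. Report both scores for every unit, and flag entrainment from the larger one.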